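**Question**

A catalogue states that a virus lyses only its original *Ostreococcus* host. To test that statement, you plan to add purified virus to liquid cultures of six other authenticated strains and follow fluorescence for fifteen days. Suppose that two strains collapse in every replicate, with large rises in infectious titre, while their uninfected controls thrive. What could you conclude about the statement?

**Model answer**

Host range is being examined by just one method, and a single method can overlook interactions that another would show. In *Ostreococcus*, strains that survive in liquid are sometimes cleared in soft agarose, so a liquid screen can give too short a list of hosts.

That misleads only when the conclusion rests on survivors or on the list being complete. This conclusion rests on two positives, and one extra host is enough to refute "only". Plates might add hosts, but could not undo the lysis and multiplication seen in liquid.

The statement would be false. The planned experiment is sufficient, and the two strains should be reported as additional hosts lysed in liquid culture.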